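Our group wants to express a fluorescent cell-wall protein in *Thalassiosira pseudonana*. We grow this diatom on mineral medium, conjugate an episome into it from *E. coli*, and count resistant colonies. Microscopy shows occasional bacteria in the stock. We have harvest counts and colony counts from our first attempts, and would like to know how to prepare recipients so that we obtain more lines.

Let H be the diatoms harvested per growth plate and E the exconjugants per diatom mated. The possible yield per growth plate is H × E. Scaling up a mineral culture supplies more cells but leaves E untouched.

The growth medium can affect both terms. In *Phaeodactylum tricornutum*, including 5% LB in the ½×L1 growth agar approximately doubles each, despite a light bacterial load. That benefit is not established for your species, so measure it.

1. Spread equal inocula on your mineral medium, solidified with agar, with and without 5% LB. Prepare replicates.
2. Grow for four days at your usual light and temperature. Confirm that the diatoms tolerate agar and bacteria remain sparse.
3. Count each harvest to obtain H.
4. Mate equal diatom numbers at equal density with one donor batch, keeping recovery and selection identical.
5. Calculate E = colonies ÷ (diatoms mated × fraction plated).

Matching the density separates better recipients from more numerous ones. Adopt LB if H × E rises reproducibly.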